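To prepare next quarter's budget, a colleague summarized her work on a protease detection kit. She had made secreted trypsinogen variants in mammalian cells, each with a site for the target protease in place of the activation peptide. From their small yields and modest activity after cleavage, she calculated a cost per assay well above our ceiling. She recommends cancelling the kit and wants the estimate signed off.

These numbers arise in two stages: cells make activatable zymogen, and the target protease cuts it. Removing trypsinogen's acidic propeptide can impair the first, lowering yield and leaving perhaps a quarter of the activity. Both losses inflate her cost. Before cancelling, she should rebuild as signal peptide, whole native propeptide, target site and mature trypsin, with cleavage exposing the exact mature N-terminus. The benefit is not established for every site, so she should measure both versions' yield and specific activity, then recalculate. The rebuilt kit would suit only enterokinase-free samples.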